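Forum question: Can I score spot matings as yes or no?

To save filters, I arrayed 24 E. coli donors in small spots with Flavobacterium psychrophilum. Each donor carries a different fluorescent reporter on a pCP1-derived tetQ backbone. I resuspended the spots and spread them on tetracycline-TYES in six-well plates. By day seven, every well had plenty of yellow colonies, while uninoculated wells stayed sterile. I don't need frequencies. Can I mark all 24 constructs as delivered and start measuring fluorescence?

Best answer: Marking them all as delivered could lead you to call a reporter inactive when the cells never received it. This recipient can break through tetracycline on TYES by days 6–7, giving hundreds of colonies on an ordinary plate even if the donor carries no plasmid. Smaller wells do not remove that problem, and uninoculated wells test only sterility.

Move the reporters to a backbone with aac(6′)-aph(2″) replacing the tetQ coding region under the existing expression signals. Repeat the array on 10 µg/mL gentamicin, adding spots made with the plasmid-free donor. Give those the same inoculum, agar batch and incubation.

Read the wells each day. True transconjugants should show in 3–4 days, and you should pick them while the control wells are still bare. Restreak with the parent for comparison, and score "yes" only after extracting the plasmid. Direct PCR from a well may just find donor DNA.

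Strains and media have not been widely compared. If your tetracycline controls stay clear and extractions are positive, your current backbone is fine.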